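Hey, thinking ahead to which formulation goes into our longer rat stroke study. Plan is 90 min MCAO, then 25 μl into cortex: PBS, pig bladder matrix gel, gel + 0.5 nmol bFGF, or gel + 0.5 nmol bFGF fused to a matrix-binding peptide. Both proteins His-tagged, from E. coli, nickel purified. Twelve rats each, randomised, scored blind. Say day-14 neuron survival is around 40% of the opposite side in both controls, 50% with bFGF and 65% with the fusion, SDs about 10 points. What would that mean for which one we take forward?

With twelve rats per group and SDs of 10 points, each difference has a standard error of about 4 points. The fusion's 15-point lead over bFGF therefore has a 95% interval of roughly 7 to 23, and its 25-point lead over the controls is clearer still. The doses are equimolar, and gel alone shows no evident benefit.

Nickel purification can leave endotoxin, in amounts that differ between preparations. To reverse the ranking, however, contamination of roughly 10 μg of protein would have to cost the bFGF group over 15 points, or give the fusion that much protection. Endotoxin delivered after ischaemia is more likely to harm, and both protein groups exceed the controls, so this is possible but not the leading explanation. The 25 μl injection is also large for rat cortex and may add injury, but both protein arms receive the same volume of the same gel, so it should not create their difference.

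Those results would support taking gel plus the bFGF fusion forward, with routine endotoxin and activity checks on the batches. They would identify the better formulation for day-14 neuron survival, while leaving lasting functional benefit, and whether matrix retention explains the advantage, still to be established.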